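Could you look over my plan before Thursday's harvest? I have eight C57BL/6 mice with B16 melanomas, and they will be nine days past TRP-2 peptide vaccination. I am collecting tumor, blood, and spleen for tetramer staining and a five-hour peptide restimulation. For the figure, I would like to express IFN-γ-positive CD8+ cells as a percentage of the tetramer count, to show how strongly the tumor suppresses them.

That percentage could hide the suppression. Soon after priming, self-reactive cells in tumors may lose tetramer staining more readily than their ability to make some IFN-γ with excess peptide.

Plot both background-subtracted frequencies, then divide tetramer by IFN-γ. A tumor ratio under one, with blood near one, suggests undercounting. This is not established across models, so let your mice decide.

Show suppression by comparing tumor with spleen for IFN-γ brightness and CD107a among responders. Add tenfold peptide dilutions, scaled to each sample's plateau, and look for weaker tumor responses at middle doses.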